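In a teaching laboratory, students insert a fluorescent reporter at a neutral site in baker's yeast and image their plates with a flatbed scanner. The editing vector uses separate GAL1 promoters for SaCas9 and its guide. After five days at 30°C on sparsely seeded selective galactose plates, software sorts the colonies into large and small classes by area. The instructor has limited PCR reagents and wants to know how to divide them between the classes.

Consider two kinds of founding cell. One retains the whole vector, edits with probability e, and grows slowly under the load of nuclease expression and repair. In the other, the paired GAL1 promoters have recombined, presumably disabling editing but preserving selection, so growth is unimpeded.

If a share r of a size class descends from the second kind, its edited fraction is roughly p = e(1 − r). Fast growers accumulate in the large class, raising its r and lowering its p. The reporter's effect on fitness never enters this argument, so a neutral insertion does not make large colonies a safe choice.

Give most reactions to the small class. Reserve several for large colonies, since this simple model cannot tell you the actual gap. Estimate p from eight to twelve small colonies, using primers outside the donor arms and sequencing clean positives. Requiring (1 − p)^n ≤ 0.05 gives n = ln(0.05)/ln(1 − p), rounded up, or eight colonies per student if p is one third. Confirm normal growth after plasmid removal.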